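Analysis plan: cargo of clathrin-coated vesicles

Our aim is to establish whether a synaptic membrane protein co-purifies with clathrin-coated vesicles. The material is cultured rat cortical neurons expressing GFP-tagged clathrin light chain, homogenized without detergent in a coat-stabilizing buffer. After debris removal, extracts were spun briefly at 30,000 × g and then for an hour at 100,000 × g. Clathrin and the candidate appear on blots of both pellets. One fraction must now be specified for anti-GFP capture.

Use the 100,000 × g pellet, as is usual for small coated vesicles. The slower pellet takes priority when pathogen effectors are being traced through infected leaves, probably because plant vesicles keep their clathrin until they reach larger early endosomes. These extracts come from rat neurons, where endocytic vesicles uncoat within seconds of budding. That reason for switching is absent, and the small coated vesicles are themselves the object of study.

The pellet will be gently resuspended in the same detergent-free buffer, incubated with anti-GFP beads, washed and eluted. Neurons expressing free GFP will be processed alongside to measure background. For equal starting material, we will report total candidate recovered and candidate divided by captured clathrin.

The adaptor AP-2 should be recovered, while mitochondrial and endoplasmic reticulum markers should be depleted. Bands in the crude 30,000 × g pellet do not alter this plan, because it is expected to contain nerve terminals and plasma membrane fragments bearing both proteins. Enrichment over background will be described as association with coated vesicles.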